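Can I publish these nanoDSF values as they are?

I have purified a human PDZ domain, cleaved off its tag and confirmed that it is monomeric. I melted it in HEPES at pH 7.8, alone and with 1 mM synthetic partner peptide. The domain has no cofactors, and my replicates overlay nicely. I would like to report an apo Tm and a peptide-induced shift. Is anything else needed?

Most people melt the stock directly and call it apo, but that assumes purification removed everything bound. Surface histidines can pick up metal such as zinc from reagents, raising Tm while leaving the protein monomeric and the curves tidy. Your peptide could supply metal too. How often this matters is unclear, so test your own samples.

Keep half your material untreated. Wash some Chelex and equilibrate it in your buffer until it stays at pH 7.8. Treat the domain, buffer and peptide in separate tubes, using about 50 mg resin per mL for an hour with gentle mixing. Move the liquids into metal-free plastic and recheck pH and concentrations. Now run treated and untreated sets, with and without peptide, in triplicate at one concentration and ramp rate.

Suspect metal if untreated minus treated Tm clearly exceeds your scatter. In that case, 1 mM EDTA should give a similar drop, more Chelex should do nothing, and one equivalent of the suspected metal should restore stability.

Publish the treated baseline and the shift between treated samples, describing the treatment. Until then, label your values "as purified".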